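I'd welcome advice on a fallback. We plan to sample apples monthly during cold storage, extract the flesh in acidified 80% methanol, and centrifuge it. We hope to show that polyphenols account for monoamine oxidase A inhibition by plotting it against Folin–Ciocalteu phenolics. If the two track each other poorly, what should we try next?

Your plot treats a combined response as though it had one source. When several sources feed a total, the named one inherits the others' share, and routine controls may not reveal it. In corals, fertilisation credited to neighbouring colonies can be entirely self-fertilisation, despite negative sealed controls.

Here a second inhibitor would be missing from your solvent blank. It could overcredit the polyphenols and, if its amount varied, blur your plot.

There is a known candidate. These apple extracts retain thaumatin-like protein, and the protein fraction inhibits monoamine oxidase A. Look for a Coomassie band near 33 kDa on reducing 15% SDS-PAGE, loading the equivalent of 20–35 mg of flesh. Separate it by non-denaturing gel filtration, collecting beyond one column volume to catch late polyphenols. Assay the crude extract and protein, then redraw your plot using band-free pools and fresh phenolic measurements. Do this even if the original correlation looks good.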